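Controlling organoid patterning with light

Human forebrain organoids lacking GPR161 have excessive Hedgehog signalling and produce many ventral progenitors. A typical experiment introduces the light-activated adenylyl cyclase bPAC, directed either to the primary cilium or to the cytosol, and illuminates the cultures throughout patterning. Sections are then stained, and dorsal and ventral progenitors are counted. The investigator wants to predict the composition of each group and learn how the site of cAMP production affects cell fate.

Treat a strongly expressed, chronically illuminated cytosolic cyclase as a dorsalising treatment. Work in zebrafish and cultured cells suggests that only ciliary cAMP inhibits Hedgehog signalling, which makes the cytosolic construct look like a negative control. In these organoids, however, prolonged cAMP elevation suppresses ventral fate whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Sustained production may overwhelm compartmentalisation, although that explanation is untested.

First, rank the groups by cyclase activity, and only then consider location. Expect the most ventral cells in the parental mutant, lit or dark, similar or somewhat fewer in dark bPAC lines, and the fewest in both illuminated lines. Collect ventral progenitors from the parent.

Second, pilot continuous 500 nM forskolin. If global cAMP elevation restores dorsal identity, plan for cytosolic bPAC to do so too.

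Third, limit dark activity. Wild-type bPAC can partly restore dorsal fate without light, so use F198Y, handle cultures under 660 nm light and compare each dark line with its parent.

Fourth, begin with 100 ms pulses at 470 nm every two minutes, because 500 ms pulses can impair viability. Illuminate cultures without bPAC as well.

Fifth, calculate the ventral fraction in darkness minus that in light for each construct. Compare these changes through a construct-by-light interaction with a confidence interval. Ciliary rescue alone shows only sufficiency. To seek specificity, lower the light or expression and measure cAMP in both compartments.

Sixth, stain siblings before committing samples. Score PAX6 separately from NKX2.1 and NKX2.2, since they need not change reciprocally. Add FOXA2 and GSX2 to distinguish hypothalamus-like from ganglionic eminence-like tissue.

The evidence for the compartment comparison is thin. It establishes neither equal potency nor complete loss of ventral cells, so measure the magnitude yourself. Brief stimulation, weaker expression or other tissues may still show ciliary specificity.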